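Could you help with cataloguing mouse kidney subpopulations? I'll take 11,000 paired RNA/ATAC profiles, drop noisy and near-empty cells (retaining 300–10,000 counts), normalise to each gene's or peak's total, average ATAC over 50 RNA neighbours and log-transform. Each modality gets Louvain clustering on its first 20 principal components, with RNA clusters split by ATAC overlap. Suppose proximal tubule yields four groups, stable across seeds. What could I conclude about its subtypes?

Let's follow one cell's molecules through to its label. We capture a small fraction of its transcripts and accessible DNA, then keep cells with 300 to 10,000 counts. That leaves a roughly thirtyfold range in depth. Dividing by each gene's or peak's total rescales features but leaves those differences between cells intact. Unless we also correct per cell, depth can enter the leading components and decide who counts as a neighbour. In an abundant population like proximal tubule, that could easily create a split.

Next we average ATAC over 50 RNA neighbours. The cell's own chromatin now contributes about 2% of its profile at most, assuming similar depths, so accessibility differences that RNA doesn't predict are largely left behind. Meanwhile, nearby cells share many of the same neighbours and acquire nearly identical profiles. Even shuffled ATAC would come out with structure that follows the RNA graph. This is a large effect, because it is built into every profile we cluster.

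Finally, Louvain partitions those smoothed profiles, and we use its boundaries to cut the RNA clusters. Proximal tubule varies continuously along its length, so two sets of boundaries drawn across one gradient can yield extra groups. Stability across seeds only tells us that the algorithm repeatedly cuts the same graph in the same places.

We can therefore conclude that the pipeline gives four reproducible partitions, but not that there are four subtypes or that chromatin independently supports them. They probably mix real S1, S2 and S3 variation with depth and smoothing effects. We should normalise per cell, check segment markers such as Slc5a2 and Slc7a13, and rerun with ATAC profiles shuffled among proximal tubule cells before averaging. An extra subtype becomes credible if it exceeds that null and shows distinct accessibility in unsmoothed, held-out counts pooled by group, across mice.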